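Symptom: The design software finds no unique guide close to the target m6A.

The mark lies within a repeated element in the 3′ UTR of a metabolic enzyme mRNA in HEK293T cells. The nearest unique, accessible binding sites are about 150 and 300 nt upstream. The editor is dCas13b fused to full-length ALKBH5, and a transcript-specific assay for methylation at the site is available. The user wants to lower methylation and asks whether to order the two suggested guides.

The usual approach is to accept a good guide some way from the mark, and its flaw is that it assumes the enzyme can reach. That assumption breaks down for dead LwaCas13a carrying only the ALKBH5 catalytic domain on a short linker. With that construct, the spacer should span the adenosine, because even closely adjacent guides can fail.

The editor here is full-length ALKBH5 on dCas13b, which reportedly acts over distances up to about 3 kb. Both candidates are well inside that range. Forcing a spacer into the repeat would only invite binding to other transcripts.

Order the two unique guides and proceed as normal:

1. Express each with the editor, alongside a non-targeting guide and a catalytically inactive fusion.
2. Measure methylation at the site, since reported reach does not guarantee editing on every transcript.
3. Keep the guide that gives the larger reproducible decrease relative to the controls.
4. Assay other mapped marks on the same mRNA before assigning any effect to this one, because a long-range editor may remove those too.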